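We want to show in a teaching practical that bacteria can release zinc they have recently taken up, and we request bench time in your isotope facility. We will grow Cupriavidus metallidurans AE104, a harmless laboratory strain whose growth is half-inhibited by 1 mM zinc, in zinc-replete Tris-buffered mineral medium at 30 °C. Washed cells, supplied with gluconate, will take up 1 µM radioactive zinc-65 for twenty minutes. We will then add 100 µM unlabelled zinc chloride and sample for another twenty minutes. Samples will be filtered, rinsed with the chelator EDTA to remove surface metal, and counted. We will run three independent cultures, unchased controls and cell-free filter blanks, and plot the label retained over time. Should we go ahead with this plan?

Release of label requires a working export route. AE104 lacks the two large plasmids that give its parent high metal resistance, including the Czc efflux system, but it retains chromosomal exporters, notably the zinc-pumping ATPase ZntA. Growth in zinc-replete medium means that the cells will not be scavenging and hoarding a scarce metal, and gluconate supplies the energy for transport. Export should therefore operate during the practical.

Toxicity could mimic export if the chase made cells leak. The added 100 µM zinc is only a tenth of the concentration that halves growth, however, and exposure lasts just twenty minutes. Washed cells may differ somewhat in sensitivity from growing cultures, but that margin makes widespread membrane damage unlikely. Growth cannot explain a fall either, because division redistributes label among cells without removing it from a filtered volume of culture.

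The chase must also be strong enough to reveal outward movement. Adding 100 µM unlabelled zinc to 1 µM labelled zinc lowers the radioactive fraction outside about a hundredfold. That need not reduce entry of label by the same factor. If the importers are far from saturation, total uptake rises almost in proportion to concentration, and much of the radioactive influx continues. The curve will therefore show net loss and understate export.

Would a decline still appear? Each labelled ion entering now brings about a hundred unlabelled ones. Replete cells at a tolerated dose must export much of that surplus, and label from the exchangeable pool will leave with it. As that pool turns over, its radioactive fraction should approach the low value outside. Some label may stay bound to proteins, but a partial fall is enough for a demonstration. The EDTA rinse limits any contribution from surface displacement, and the blanks measure what the filters retain.

Yes, go ahead as written, describing the result to students as net release. The chase is well within this strain's tolerance, so retained label is likely to fall visibly relative to the unchased controls.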